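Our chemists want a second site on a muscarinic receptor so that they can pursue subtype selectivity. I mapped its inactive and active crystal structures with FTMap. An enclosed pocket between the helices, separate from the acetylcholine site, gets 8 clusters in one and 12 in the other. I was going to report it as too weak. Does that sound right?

Check its rank first. The usual 16-cluster benchmark was set on soluble proteins, whereas interior GPCR allosteric sites can bind potent ligands at 7 to 13, probably partly because other cavities compete for probes. Run FTSite as well, and keep your pocket if either program places it in the top three for either structure. Otherwise, add together its hot spots lying within about 5 Å of each other and rank it again, though this rescue is less well supported. If it qualifies, give it to the chemists as an unproven candidate.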